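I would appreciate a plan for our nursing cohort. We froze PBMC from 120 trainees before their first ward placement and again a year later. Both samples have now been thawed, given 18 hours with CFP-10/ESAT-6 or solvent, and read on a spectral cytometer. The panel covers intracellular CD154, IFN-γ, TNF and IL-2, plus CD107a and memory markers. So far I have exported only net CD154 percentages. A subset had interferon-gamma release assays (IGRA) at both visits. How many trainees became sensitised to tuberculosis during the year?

A quick tally from that export could mark many trainees as sensitised before they reached the wards, hiding real conversions. Overnight CD154 can appear in IGRA-negative people and change little when they convert. Net values still contain background noise and non-specific activation, whichever cytometer reads them.

First, return to the gates, as this will change your answer most. View the raw solvent frequencies for every marker, then create a combined CD4 gate for IFN-γ or TNF or IL-2. Cells that also express CD154 stay in. Do not let CD107a qualify a cell, since it too has high background.

Second, export positive and total CD4 counts for every well. Compare peptide with solvent for each trainee at each visit using MIMOSA, a Bayesian mixture model for such counts. A one-sided Fisher's exact test followed by Benjamini–Hochberg correction is an acceptable fallback.

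Third, score a visit positive only when its false discovery rate is at most 0.01 and its stimulated frequency reaches three times background. For example, 0.02% rising to 0.14% meets the fold requirement, whereas 0.40% rising to 0.52% does not, although the gain is the same.

Fourth, count negative-to-positive changes among trainees who were negative at entry. Examine memory phenotypes only at positive visits, because subtraction does not correct those proportions. Expect this strict rule to miss weak responses, perhaps a quarter to a third of recent converters.

Finally, test the readouts in your IGRA subset. Support for this caution about CD154 is limited, and other laboratories' findings are mixed. A useful marker should distinguish IGRA-positive from IGRA-negative trainees and rise with conversion, which solvent wells cannot demonstrate.

Present cells expressing only CD154 in their own table, labelled as having unconfirmed specificity. Some exposed people may have real responses without IFN-γ, so avoid declaring that signal an artefact.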